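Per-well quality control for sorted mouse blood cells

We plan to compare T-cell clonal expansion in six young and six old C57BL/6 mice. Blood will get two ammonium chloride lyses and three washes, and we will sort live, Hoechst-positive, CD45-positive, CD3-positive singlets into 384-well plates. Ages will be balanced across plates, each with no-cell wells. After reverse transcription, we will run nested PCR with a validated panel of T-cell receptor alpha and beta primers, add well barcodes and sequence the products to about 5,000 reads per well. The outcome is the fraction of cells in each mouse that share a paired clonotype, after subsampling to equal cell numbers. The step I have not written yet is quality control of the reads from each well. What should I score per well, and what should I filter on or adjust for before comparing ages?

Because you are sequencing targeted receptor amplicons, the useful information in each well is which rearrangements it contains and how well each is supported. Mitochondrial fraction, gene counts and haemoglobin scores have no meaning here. RNA from an accompanying red cell would be a concern if you amplified every transcript and compared expression. With receptor primers, however, globin stays out of the library however much reaches the well, so it needs no filter or covariate.

What could make two wells falsely share a clonotype, or hide a true match? Contamination and barcode misassignment can copy a pair between wells, doublets can confuse pairing, and sequencing errors can split a clone. Ordinary receptor checks address these, and 5,000 reads is ample for them.

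Collapse nearly identical reads, then record each chain's read count, read share, V and J calls, junction sequence and productivity. Keep wells with a productive alpha and beta clearly above the no-cell background. Allow a second alpha, but drop wells with two strong productive betas or more than two convincing alphas. Call clones within each mouse by paired nucleotide identity, and subsample after filtering. Since ages are already balanced across plates, you can then compare the six young values directly with the six old ones.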